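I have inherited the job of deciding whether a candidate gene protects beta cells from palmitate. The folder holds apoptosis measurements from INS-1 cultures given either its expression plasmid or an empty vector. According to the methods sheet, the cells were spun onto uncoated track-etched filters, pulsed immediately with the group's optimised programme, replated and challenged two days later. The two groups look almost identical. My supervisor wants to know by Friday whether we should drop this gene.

Writing "no protection" today could blame the gene for a plasmid that hardly entered. These cells went from suspension to pulse in minutes on bare polycarbonate, a combination that delivers very little to INS-1 cells. A centrifuge cannot be assumed to seal them over the pores. That probably takes quick adhesion, which alumina encourages. If nearly all the cells were untransfected, the groups would match whatever the gene does, and more replicates would not help.

Here is what I need to do.

First, I will get filters with 200 nm pores and roughly 0.6% porosity coated in about 12 nm of alumina, using atomic layer deposition at 90 °C. This is the change that matters most. PVP is no solution, and the limited evidence on fibronectin is discouraging for such a short wait.

Next, I will test old and new filters together with our real timing. Each gets about 2,700 cells/mm², a one-minute spin at 200g, and labelled plasmid underneath at 0.2 mg/ml in water. I will hold the programme constant, checking it against the usual starting point of two 40-second trains at 40 Hz, with 28 V, 200 µs pulses and 0.5 mm electrode spacing.

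I will measure uptake right after pulsing. Sealing is only an inferred explanation, so I want to see entry for myself. Should it stay low, I will check whether the cells clump before increasing the voltage.

Then I will reseed known numbers and assess expression and total counts at 48 hours, including untouched and pulse-only controls. Plasmid itself may kill cells, which would muddy an apoptosis assay, and dead cells that wash off escape staining. If numbers fall, I will lower the dose and recheck expression.

Only then will I repeat the palmitate challenge, with matched doses of gene and empty vector. On Friday I will report that the gene has not yet had a fair test.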